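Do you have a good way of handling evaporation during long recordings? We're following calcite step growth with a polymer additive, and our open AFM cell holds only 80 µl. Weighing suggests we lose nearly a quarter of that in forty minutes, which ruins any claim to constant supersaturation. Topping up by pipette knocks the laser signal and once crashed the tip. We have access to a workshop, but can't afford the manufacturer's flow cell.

I'd add slow, continuous perfusion to your open cell. It limits concentration by evaporation and replenishes the ions and polymer that growth consumes.

- Have the workshop make a bracket holding two fine PEEK tubes on opposite sides of the cell, clear of the laser and anchored off the scanner.
- Feed at about 50 µl/min by syringe pump or gravity. Your loss of 0.5 µl/min then concentrates the solution by only about 1%.
- Withdraw with a second syringe, allowing for evaporation, or use a wick at a fixed height. Avoid sucking air, which shakes the meniscus.
- Keep calcium and carbonate stocks separate and sealed, mixing at a tee just upstream to limit precipitation.

Add a close-fitting cover with wet filter paper inside, keeping humid air away from the piezo. Check the outlet pH too, because CO2 loss also changes supersaturation.

Test for leaks and a steady level for forty minutes off the microscope. Then, while imaging, double the flow. If step speed doesn't change, the supply is adequate. If the pump adds noise, switch to gravity.

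If perfusion proves awkward, use the humid cover alone, confirm the improvement by weighing, and record shorter runs, retracting the tip to exchange the whole solution between them.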